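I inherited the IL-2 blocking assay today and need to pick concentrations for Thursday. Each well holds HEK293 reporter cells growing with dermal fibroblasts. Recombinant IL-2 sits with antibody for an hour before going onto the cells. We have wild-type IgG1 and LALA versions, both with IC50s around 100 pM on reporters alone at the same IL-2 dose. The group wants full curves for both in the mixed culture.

All the IL-2 comes from a tube and meets antibody first. I would allow for a roughly tenfold higher LALA IC50 if cells were continuously secreting the cytokine beside the reporters, with wild type staying near baseline if those producers carried CD64. These fibroblasts supply neither IL-2 nor CD64, so this remains a premixed assay.

I'll therefore expect about 100 pM for both and run my usual ten threefold dilutions from 10 nM. Then I'll fit four-parameter curves, confirm both plateaus, and compare them with reporter-only wells.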